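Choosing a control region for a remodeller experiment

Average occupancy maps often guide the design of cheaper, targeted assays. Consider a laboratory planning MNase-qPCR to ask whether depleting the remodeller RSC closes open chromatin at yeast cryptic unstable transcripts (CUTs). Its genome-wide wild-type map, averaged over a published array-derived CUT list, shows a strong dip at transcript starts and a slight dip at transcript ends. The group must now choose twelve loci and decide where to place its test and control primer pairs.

The design depends on whether both dips belong to CUTs. Choosing the loci with the clearest terminal dips is especially risky. Stable transcripts show 3′ depletion, so that choice would favour any that had been wrongly catalogued, and the experiment could end up measuring the wrong class.

Settle membership before ordering primers. Collect stranded RNA-seq replicates from wild-type and rrp6Δ cells in the assay's background and conditions. Express coverage per ten million mapped reads, take replicate means, and form the per-nucleotide ratio (mutant + 1)/(wild type + 1). Accept entries with a sustained rise of roughly twofold or more, and try nearby thresholds too. Set the others aside, remembering that scarce transcripts may simply have escaped detection.

Now profile the accepted, set-aside and complete groups over unscaled 500 bp windows at both ends, with coding and stable noncoding transcripts for comparison. If the terminal dip lies mainly in the set-aside group, it gives no reason to target CUT ends. If it survives, check neighbouring genes and digestion bias. Either way, choose all twelve loci from accepted entries, and position primers using their profiles.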